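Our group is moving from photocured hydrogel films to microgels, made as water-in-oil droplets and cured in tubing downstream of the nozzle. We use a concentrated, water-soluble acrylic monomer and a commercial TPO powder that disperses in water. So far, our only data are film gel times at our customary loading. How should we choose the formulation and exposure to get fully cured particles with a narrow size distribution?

Use the smallest initiator loading that dependably gels, and let concentrated monomer and a long exposure complete the cure. Dispersible TPO is typically mostly surfactant. At a level as ordinary as 0.1 wt% powder, it can lower interfacial tension until orderly dripping gives way to an irregular jet. Films are blind to this, so your customary amount could be a hundred times too high.

Work down by factors of ten on a photorheometer. If that is impractical, begin at 0.001 wt% powder by diluting a 0.1 wt% aqueous stock a hundredfold into the precursor, with monomer near 25 wt%.

Calculate residence time as lit volume divided by the sum of both flows. Begin around 20 minutes, and make sure it is at least tenfold the gel time at your new loading.

Accept a batch when about 100 particles in oil show a diameter CV below 10% and FTIR confirms conversion. Those checks matter because this guidance rests on one monomer and device. A dim lamp, dilute monomer or heavy oxygen ingress may demand more initiator, but try more time first.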